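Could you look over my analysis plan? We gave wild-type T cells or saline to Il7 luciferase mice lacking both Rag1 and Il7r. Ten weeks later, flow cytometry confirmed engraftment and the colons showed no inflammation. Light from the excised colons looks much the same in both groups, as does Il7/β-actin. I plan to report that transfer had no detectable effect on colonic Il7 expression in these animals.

Compare the groups directly for each assay, and report the fold changes with confidence intervals as planned.

Extra care is needed in receptor-competent hosts. There, T cells consume IL-7, shrinking the epithelium and dimming the gut, while Il7/β-actin can rise because normalization largely cancels cell loss and feedback repression apparently relaxes. Evidence across labs is mixed, so check epithelial counts if you use such hosts.

Yours lack Il7r, so they have neither IL-7-driven hyperplasia nor receptor-dependent repression to reverse. Your two flat readouts can be taken at face value.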